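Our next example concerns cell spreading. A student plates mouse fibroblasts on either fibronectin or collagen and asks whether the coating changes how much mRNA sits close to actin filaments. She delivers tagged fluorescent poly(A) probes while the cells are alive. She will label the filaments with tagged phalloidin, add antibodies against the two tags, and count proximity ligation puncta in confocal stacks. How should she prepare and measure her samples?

Most people would reach for paraformaldehyde, so let us see whether anything speaks against it. When probes have hybridized in living cells, the protein side of the assay determines the fixative. If that side is an antibody against vimentin, paraformaldehyde can give fewer ligation puncta than methanol and acetone, although the staining looks equally good. But our student detects F-actin through phalloidin. Phalloidin binds well after paraformaldehyde, and methanol disrupts its binding. The familiar choice is the right one, and she goes ahead with it.

After delivering the probes, she returns the cells to growth medium for 15 minutes. She fixes them in 1% paraformaldehyde in PBS for 10 minutes and permeabilizes them in 0.2% Triton X-100 for 5 minutes. She washes, blocks, and applies the phalloidin and then the primary antibodies. Those antibodies need titrating, starting two- to twentyfold more dilute than she would use for immunofluorescence. She then adds the proximity probes and carries out ligation and amplification according to her kit.

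She needs two controls. Cells given untagged RNA probes tell her the background, which should cover about 0.2% of the probe volume or less. Cells whose actin has been depolymerized should lose nearly all their signal, showing that it depends on filaments.

Next she collects stacks through the entire depth of each cell. She divides the number of puncta by the RNA probe volume, so that a cell does not score higher merely because it took up more probe. She also calculates the percentage of probe volume that overlaps ligation signal. For F-actin, expect very roughly 20 to 70 percent.

Finally, she repeats the experiment and compares the coatings, with both processed identically. Remember that labeling is deliberately incomplete. Her numbers can tell her which coating gives more association, but they do not give the absolute fraction of mRNA bound to actin.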